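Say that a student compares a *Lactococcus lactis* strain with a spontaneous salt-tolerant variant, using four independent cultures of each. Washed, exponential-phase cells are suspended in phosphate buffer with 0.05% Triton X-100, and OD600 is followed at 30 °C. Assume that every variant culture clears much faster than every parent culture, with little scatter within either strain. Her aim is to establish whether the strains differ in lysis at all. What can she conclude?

**1. What would a hasty verdict of "inconclusive, because detergent was present" get wrong?**

It would confuse failing to find a difference with finding one. Triton can make related lactococci look alike even though they separate in plain buffer at 37 °C. That matters when curves overlap and someone wants to call the strains equivalent. Her curves are already well apart.

**2. How should she analyze the readings?**

She should subtract the blank and calculate percentage lysis as 100 × (1 − ODt/OD0), where ODt and OD0 are the readings at time t and time zero. She then compares the strains at the same time point, treating each independent culture as one replicate. Here the gap is much larger than the variation between cultures.

**3. Does she need any more conditions?**

No. A reproducible gap in one condition establishes that a difference exists, so the standard detergent assay is enough. She should report that the variant lyses faster than its parent in 0.05% Triton X-100 at 30 °C.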